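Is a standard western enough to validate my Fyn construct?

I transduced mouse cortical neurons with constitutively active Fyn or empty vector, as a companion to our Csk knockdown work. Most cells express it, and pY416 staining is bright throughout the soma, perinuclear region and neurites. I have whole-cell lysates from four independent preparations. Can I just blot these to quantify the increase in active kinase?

Yes. Lysates can mislead when activation is confined near the plasma membrane, as after Csk knockdown, because unchanged kinase elsewhere probably dilutes it. Your staining shows activation throughout the cell, so the lysate represents it well. A surface pull-down divided by its input could even stay flat, since both signals would rise.

Blot unsaturated loads for pY416, normalize to total protein, and compare each preparation with its own empty-vector control. Show total Fyn alongside to document expression, and describe the signal as Src family phosphorylation, since the antibody recognizes several members.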